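Two nicks a few bases apart, on opposite strands, can break DNA. In mismatch repair assays, the repair nuclease can make one and the diagnostic enzyme PstI the other. Unrepaired DNA then gives the very fragments scored as successful repair, and the yield reads high.

On brain blots from mice carrying human tau, an amyloid antibody can show a band near 55 kDa, possibly from tau itself. In mice that also make human amyloid, it could be counted as a 56 kDa oligomer. Both readouts let a second source contribute to a signal attributed to one.

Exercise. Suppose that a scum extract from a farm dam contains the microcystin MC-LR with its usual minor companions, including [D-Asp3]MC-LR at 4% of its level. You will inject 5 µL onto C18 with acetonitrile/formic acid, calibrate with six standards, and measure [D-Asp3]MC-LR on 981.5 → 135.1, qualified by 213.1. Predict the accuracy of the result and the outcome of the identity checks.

Solution. This assay also selects its target by properties that related molecules may possess, and their signals can only add to its own. The chromatographic peak corresponds to the gel band. In place of broken, unrepaired DNA, we have dmAdda isomers, which lack an Adda backbone methyl and can accompany MC-LR. Their abundance cannot be predicted, but if they amounted to 1% of MC-LR and responded equally, you would report 5% instead of 4%, a quarter too much.

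The identity checks could still pass, because these isomers can coelute with the analyte and generate both ions. The gel assays can use controls lacking the true target, but a solvent blank here lacks the interferents too. Instead, choose fragments that place the missing methyl. Quantify on 981.5 → 539.3 and qualify on 375.2. In the scum extract itself, monitor 553.3 and 361.2, the 14 Da shifted versions that signal dmAdda isomers.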